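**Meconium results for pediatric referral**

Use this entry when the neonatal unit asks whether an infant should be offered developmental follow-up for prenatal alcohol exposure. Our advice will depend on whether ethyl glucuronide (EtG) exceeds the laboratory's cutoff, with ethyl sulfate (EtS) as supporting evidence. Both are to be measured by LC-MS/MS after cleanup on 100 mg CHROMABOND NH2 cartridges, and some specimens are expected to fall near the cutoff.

1. Elute in stages, because ammonia in methanol leaves large meconium interferences that could distort a referral. Retain the hexane extraction and the hexane and dichloromethane cartridge steps before reconditioning and loading the polar extract.
2. Collect EtS with 1 mL of 5:95 ammonium hydroxide (25%)/acetonitrile. In practice, EtG and impurities stay bound.
3. Remove impurities with 1 mL each of 1% methanolic formic acid and then methanol. Dry the cartridge.
4. Release EtG with 1 mL of 3% methanolic formic acid. Evaporate the fractions separately to avoid forming ammonium formate.
5. Base referrals on matrix-matched calibration, since matrix effects can still exceed 20%.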